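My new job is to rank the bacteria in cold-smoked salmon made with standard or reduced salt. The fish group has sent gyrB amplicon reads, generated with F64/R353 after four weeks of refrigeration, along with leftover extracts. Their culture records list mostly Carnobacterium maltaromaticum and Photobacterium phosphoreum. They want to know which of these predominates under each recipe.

I must count parE together with gyrB for each species. The primers pick up this paralogue in Carnobacterium, where it makes up roughly 70–95% of reads, whereas Proteobacteria such as Photobacterium yield only gyrB. Keeping just the intended gene would cut Carnobacterium about 3- to 20-fold and might reverse my ranking.

After assigning against both genes, I will divide each species' summed reads, unhalved, by all gyrB and parE reads in its sample. I have little evidence for accuracy in salmon, so I will check several extracts by species-specific qPCR.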